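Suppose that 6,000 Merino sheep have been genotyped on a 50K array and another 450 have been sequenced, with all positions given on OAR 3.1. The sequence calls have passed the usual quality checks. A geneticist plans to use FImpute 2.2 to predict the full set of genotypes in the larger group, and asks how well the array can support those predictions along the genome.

These data arise from two different samplings of the genome. Sequencing reports variants wherever reads differ from the assembly, so duplications, assembly errors and extreme polymorphism can inflate the count. Arrays carry only sites that assay cleanly, and so tend to avoid those same places.

Imputation identifies haplotypes through array markers. With m biallelic markers, at most 2^m haplotypes can be distinguished locally, while the s sequence variants there all depend on the right choice. Small m with large s therefore means much to predict from little information, which filtering variants individually cannot reveal.

It follows that we should first calculate m/median(m) and s/median(s) for each non-overlapping megabase, taking medians within chromosomes. Flag a low first ratio, especially alongside a high second. Such windows tend to impute badly and can make FImpute abort the whole chromosome.

No ratio is known to guarantee failure, so retain flagged windows and check them by masking held-out sequenced Merinos. When a chromosome fails, strip its most extreme block from both genotype sets and the map, renumber, rerun and declare that block untested. With this setup, strip 70–74 Mb of chromosome 10 beforehand.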